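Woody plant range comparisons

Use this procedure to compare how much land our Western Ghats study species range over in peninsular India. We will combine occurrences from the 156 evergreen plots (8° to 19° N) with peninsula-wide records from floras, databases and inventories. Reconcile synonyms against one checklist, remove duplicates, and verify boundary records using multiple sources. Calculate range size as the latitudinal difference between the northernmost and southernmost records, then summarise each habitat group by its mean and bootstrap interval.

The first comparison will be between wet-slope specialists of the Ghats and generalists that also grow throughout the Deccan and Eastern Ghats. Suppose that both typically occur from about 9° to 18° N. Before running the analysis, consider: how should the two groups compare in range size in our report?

I picture a wet-slope seedling trying to establish. North or south along the Ghats, it can find heavy monsoon rain for hundreds of kilometres. A few tens of kilometres east of the crest, it enters the rain shadow and dries out. A generalist seedling survives there and onward across the Deccan to the Eastern Ghats. Yet when I reduce each to its northernmost and southernmost records, both span nine degrees, about 1,000 km.

That would be a fair proxy for land area if their ranges had similar widths. Roughly, though, the specialist's strip is 50 to 100 km wide, giving 50,000 to 100,000 square kilometres, while the generalist's range averages perhaps 400 to 600 km across, giving 400,000 to 600,000. The omitted dimension is exactly the one that separates the groups, and bootstrapping would only put tight intervals around the misleading equality.

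I also wonder about stray endpoint records, but boundaries are verified against multiple sources. Even a half-degree error changes the span by only about 6%, which is trivial beside the difference in width.

As written, the procedure will make the groups look equal, but the report should say that they have similar latitudinal extents and that generalists range over much more land, roughly five to ten times as much pending calculation. I would use both coordinates to construct range polygons in an equal-area projection, clipped to land and concave enough to follow the Ghats. I would check these against occupied grid cells, then calculate the group means and bootstrap intervals from the areas.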